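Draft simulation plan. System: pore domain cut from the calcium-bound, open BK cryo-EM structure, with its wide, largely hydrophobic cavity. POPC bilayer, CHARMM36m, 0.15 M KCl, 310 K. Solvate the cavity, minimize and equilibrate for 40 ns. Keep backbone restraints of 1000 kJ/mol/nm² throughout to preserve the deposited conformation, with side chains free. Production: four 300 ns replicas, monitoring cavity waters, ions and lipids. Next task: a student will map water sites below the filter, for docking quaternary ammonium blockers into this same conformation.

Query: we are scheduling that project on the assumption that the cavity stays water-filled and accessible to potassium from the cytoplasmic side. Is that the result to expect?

A hydrophobic BK cavity makes me think first of dewetting, which could exclude potassium without any steric closure. That depends strongly on width and on which residues face the lumen, however, and it is mainly a concern for the narrower, calcium-free conformation. This calcium-bound cavity is wide and opens broadly to the cytoplasm, which should favor liquid water.

Could it narrow during the run? Removing the gating ring and voltage sensors takes away the machinery that holds S6 open, so an unrestrained pore might relax and dry. Here, backbone restraints of 1000 kJ/mol/nm² remain on throughout, holding the helices very close to their deposited positions. Free side chains can reshape local water sites, but I doubt that they can close a cavity this large.

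Lipids could also displace water by reaching between the helices. The prominent lateral openings belong to the calcium-free state, though, and the restraints should prevent that rearrangement. An occasional tail at the wall seems more plausible than a lasting plug, and the planned lipid monitoring would distinguish them.

Next I wonder whether the readout could mislead. Initially placed water might simply linger, but it should exchange through such a wide mouth many times in each 300 ns replica. Seeing no complete potassium crossings would not imply an inaccessible cavity, because passage through the filter can be rare without applied voltage. Visits from the cytoplasmic solution are the relevant measure, and I expect those at 0.15 M KCl. Hydration under restraints would not establish that the free pore stays open, but the student is docking into this same conformation and doesn't need that claim.

So yes, I expect with fairly high confidence that the cavity will stay water-filled and accessible to cytoplasmic potassium. I would run the simulations as drafted and schedule the water mapping on that basis.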